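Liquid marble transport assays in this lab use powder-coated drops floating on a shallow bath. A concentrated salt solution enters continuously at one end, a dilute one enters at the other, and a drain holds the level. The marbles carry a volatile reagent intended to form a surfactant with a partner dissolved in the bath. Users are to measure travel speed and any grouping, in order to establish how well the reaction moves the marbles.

Reporting all travel as reaction-powered could count motion that the feeds supply anyway. Oil droplets in one amine-aldehyde emulsion circulate under opposed acid and base feeds without their surfactant product, yet need it to cluster. Whether salt feeds carry marbles similarly has to be tested.

1. Fix depth, marble size, salt concentrations and pump rates, so that the runs share the same background conditions.
2. Run the complete system, then omit only the marble's reagent, then only the bath's partner. These two omissions are the essential controls, because each blocks the product in a different way.
3. Keep the pumps running throughout. A single salt dose cannot stand in for continuous feeding, and matching densities is no guarantee of a still bath.
4. Log path shape, speed over a fixed interval and grouping separately, since their causes may differ.
5. Compare replicates. An effect lost in just one omission points to that reagent.

Enter transport as product-assisted only if it stops or slows markedly in both omissions.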